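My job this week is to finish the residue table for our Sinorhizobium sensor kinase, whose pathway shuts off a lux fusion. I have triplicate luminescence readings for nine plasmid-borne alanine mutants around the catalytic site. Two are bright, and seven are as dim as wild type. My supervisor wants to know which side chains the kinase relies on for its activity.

I can't dismiss those seven yet. Even a badly weakened kinase might keep lux off, and neither another plate nor a Western would tell me.

I'll purify them alongside wild type and the phosphoacceptor histidine-to-alanine control, then run three sets of [γ-32P]ATP time courses within the linear range. From the gels, I need each slope of background-subtracted label per protein, divided by wild type's. Anything convincingly under my cutoff, provisionally half if wild-type variation allows, goes down as important despite its dim culture. "Unimportant" requires normal results in both assays.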